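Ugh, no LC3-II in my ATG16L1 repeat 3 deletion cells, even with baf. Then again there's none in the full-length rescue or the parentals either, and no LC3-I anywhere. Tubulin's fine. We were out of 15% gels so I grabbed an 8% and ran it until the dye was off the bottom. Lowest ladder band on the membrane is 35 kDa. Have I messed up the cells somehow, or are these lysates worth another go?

Your cells are probably fine, and the lysates are worth another go. LC3-I runs at about 16 to 18 kDa and LC3-II at 14 to 16 kDa, so both went off the bottom of that 8% gel, while tubulin, at about 50 kDa, stayed on. Even cells with no ATG16L1 activity should show LC3-I.

Rerun 20 to 30 µg on a 15% or 4 to 20% gel, or a 12% Bis-Tris in MES buffer, and stop with the dye still on. Transfer to 0.2 µm PVDF with 20% methanol, at 100 V for about 45 to 60 minutes in a cold tank. Check that the 10 and 15 kDa markers made it before adding antibody. Do it soon, since LC3 tolerates storage and repeated thawing poorly.

The baf-treated parentals are your positive control. If that lane is still blank, try fresh LC3B antibody, then fresh lysate. If parentals and rescue show LC3-II but the deletion has only LC3-I, the defect is probably real, although removing one repeat can misfold the whole WD40 propeller, so it wouldn't prove a specific role for repeat 3.

Keep the 8% membrane, too. You can reprobe it for p62 and for ATG16L1, using an antibody that binds outside the deletion.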